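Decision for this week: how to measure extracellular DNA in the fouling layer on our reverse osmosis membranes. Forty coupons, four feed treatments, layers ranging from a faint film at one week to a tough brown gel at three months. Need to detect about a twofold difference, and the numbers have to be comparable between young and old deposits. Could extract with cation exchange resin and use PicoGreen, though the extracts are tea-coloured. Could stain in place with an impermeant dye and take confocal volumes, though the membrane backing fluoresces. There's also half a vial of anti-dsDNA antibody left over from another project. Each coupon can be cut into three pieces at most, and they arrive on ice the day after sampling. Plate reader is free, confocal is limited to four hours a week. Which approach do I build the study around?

Build it around extraction and PicoGreen. Forty coupons would swamp your confocal time, and dye or antibody penetration will fall as the deposits thicken, biasing the age comparison.

Start with about 70 g of resin per gram of volatile solids in cold phosphate buffer for one to two hours, using a fixed excess for faint films. Centrifuge, filter at 0.2 µm, and report DNA per membrane area. The tea colour is probably humic material, which quenches PicoGreen, so dilute until a DNA spike reads 80 to 120% of expected, and subtract a dye-free blank. If dilution costs too much sensitivity, use an inhibitor removal column and measure its losses.

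Use one piece for the measurement, one spiked before extraction for recovery, and one for biomass or confocal checks on a subset. Extract on arrival and freeze only the filtrates, since freezing coupons lyses cells.

Pilot your youngest and oldest deposits first. Extract each three times in succession, because spikes cannot reveal DNA left trapped in the gel, and check lysis with an intracellular marker such as glucose-6-phosphate dehydrogenase. If old layers release DNA more slowly, pool sequential extracts for every sample. If they barely release it, trial a mild enzymatic pretreatment and recheck lysis.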